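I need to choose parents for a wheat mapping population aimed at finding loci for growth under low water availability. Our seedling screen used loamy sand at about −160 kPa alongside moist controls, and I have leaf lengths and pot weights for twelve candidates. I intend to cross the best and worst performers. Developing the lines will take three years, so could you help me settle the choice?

Breeders usually cross the extremes, but your extremes may differ mainly in their response to hard soil. Loamy sand can approach 1 MPa under moderate drying even when loosely packed, and wheat is stunted at 0.75 MPa with all the water it needs. You could spend three years mapping impedance loci under the wrong name.

Before crossing, calibrate matric potential and penetrometer resistance (2 mm, 30° cone) against water content. Use your weights to reconstruct what each candidate experienced, since vigorous plants dry their soil earlier.

Then raise the candidates in sand columns with nutrient solution standing 30 cm below the surface. Give half a 17 kg load on a 14 cm disc and half a foam replica. Calculate stressed-to-control leaf length ratios in both systems.

If your proposed parents separate similarly under load, treat the cross as probably targeting impedance. For water shortage, favour parents that respond alike to loading but differently to drying, and confirm the difference in vermiculite, which barely hardens. The evidence concerns young plants, so test yield separately.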